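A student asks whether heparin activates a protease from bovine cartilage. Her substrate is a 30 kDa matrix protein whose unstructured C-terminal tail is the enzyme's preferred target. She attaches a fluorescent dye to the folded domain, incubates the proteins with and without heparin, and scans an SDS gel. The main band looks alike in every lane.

**Why is the usual approach, watching the main band fade, unreliable here?** Protein that loses only a short piece of tail keeps its dye and can migrate with uncut protein, hiding real activation.

**Where should the dye go?** It belongs on a single cysteine at the very C-terminus, so that even a short clip removes fluorescence from the main band.

**What would demonstrate activation?** Any fluorescent product, however tiny, would accumulate above no-heparin and no-enzyme controls. She should remove free dye, run a Tris-Tricine gel with the front retained, and scan whole lanes before staining.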